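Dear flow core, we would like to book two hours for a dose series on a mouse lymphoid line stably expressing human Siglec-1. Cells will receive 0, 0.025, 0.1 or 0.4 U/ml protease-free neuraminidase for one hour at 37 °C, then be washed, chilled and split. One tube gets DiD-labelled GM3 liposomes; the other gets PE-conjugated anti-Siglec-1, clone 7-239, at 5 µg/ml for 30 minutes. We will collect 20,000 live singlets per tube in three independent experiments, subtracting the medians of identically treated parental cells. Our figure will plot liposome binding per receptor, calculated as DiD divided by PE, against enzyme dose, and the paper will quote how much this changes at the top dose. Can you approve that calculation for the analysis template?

Dividing by PE gives binding per receptor only if each receptor stains equally well at every dose, so let's consider what else separates our treated cells from the zero-dose tube. All get the same warm hour, protease-free enzyme should leave the receptor intact, and chilling limits liposome uptake. Leftover neuraminidase could attack GM3, but washing and cold make that unlikely. Desialylation also changes surface charge and stickiness, which our treated parental cells should largely cover.

The parental cells cannot cover changes in access to Siglec-1 itself. We expect the enzyme to help liposomes bind by removing neighbouring sialic acids that occupy the receptor. But 7-239 blocks ligand binding, so clearing that site could help the antibody bind too. A good antibody at 5 µg/ml may simply outcompete those weak ligands, though we haven't established that here. If it doesn't, we divide away part of our effect. With illustrative numbers, a threefold rise in DiD and a 1.5-fold rise in PE from better access would be quoted as twofold, although receptor number never changed. Three experiments would just reproduce that bias.

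Could the planned data settle this? Flat PE across doses would be reassuring. A rise, however, could mean either more surface receptor, which we should divide out, or better staining, which we shouldn't. Since the paper will quote the magnitude, we need to tell them apart.

I'm confident this risk merits a few extra tubes, though I wouldn't predict that it will occur. Let's book the session, with background-subtracted DiD and PE reported separately in the template and the ratio provisional. At zero and top dose, we'll also stain with a nonblocking antibody against a Siglec-1 epitope away from the binding domain. If both antibodies show the same fold change, we approve the ratio, and otherwise we normalize the series with the nonblocking one.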